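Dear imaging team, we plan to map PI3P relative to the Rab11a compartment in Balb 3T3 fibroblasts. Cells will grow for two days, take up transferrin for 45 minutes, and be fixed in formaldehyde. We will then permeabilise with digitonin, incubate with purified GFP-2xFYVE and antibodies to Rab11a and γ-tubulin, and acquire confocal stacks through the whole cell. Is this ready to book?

Thanks for the details. People often worry about missing a compartment tucked beneath the nucleus, but your whole-cell stacks will capture it.

Your plan does resemble a risky kind, in which a reporter binds a molecule that the system depends on and ends up recording its own interference. When cells express 2xFYVE, it withholds PI3P from their trafficking machinery, much as if Vps34 had been inhibited. The central Rab11a compartment can vanish while transferrin release looks normal, and picking weak expressers offers no assurance.

For that to happen, though, membranes must still be moving when the probe arrives. Yours is a purified protein added after formaldehyde. Traffic has stopped by then, and the compartment was built with its PI3P fully available.

Please book the session. Load, fix and stain as written, then measure Rab11a around the γ-tubulin spot and overlay the PI3P signal in three dimensions.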